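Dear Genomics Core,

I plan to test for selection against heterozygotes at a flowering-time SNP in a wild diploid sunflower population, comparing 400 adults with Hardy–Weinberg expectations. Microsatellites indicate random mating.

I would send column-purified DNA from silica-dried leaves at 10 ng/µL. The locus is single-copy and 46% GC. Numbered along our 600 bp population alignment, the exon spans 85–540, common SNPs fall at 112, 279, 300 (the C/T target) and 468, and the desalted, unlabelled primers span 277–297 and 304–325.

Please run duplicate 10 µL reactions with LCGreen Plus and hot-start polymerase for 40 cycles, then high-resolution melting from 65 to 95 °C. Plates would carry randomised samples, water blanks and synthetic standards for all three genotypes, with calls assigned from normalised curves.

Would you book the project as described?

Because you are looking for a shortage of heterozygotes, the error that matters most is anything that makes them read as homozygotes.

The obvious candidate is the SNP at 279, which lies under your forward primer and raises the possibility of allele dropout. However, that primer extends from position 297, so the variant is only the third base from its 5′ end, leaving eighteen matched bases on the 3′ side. Extension should therefore work, but will both chromosomes be primed equally often? Weaker annealing could delay one allele, and overwriting the variant would not restore the lost copies. Principles only make this a possibility. Experimental results with small-amplicon melting indicate that even a 5′ mismatch can shift heterozygotes towards the matched allele's homozygote enough to confuse calls, although the evidence is thin and not every mismatch does so. In your survey, that would look like selection.

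I would hold the booking for one check. Melt about 24 diverse plants in duplicate, and sequence roughly 500 bp around the target in the same plants using outside primers. Include apparent homozygotes, because complete dropout looks normal. The informative plants are those heterozygous at both 279 and 300, so make sure the panel contains several.

If they melt like other heterozygotes and all calls match the sequences, the mismatch is tolerated under these conditions and the 400 can proceed. If they form a second shape or read as homozygotes, drop this assay and genotype by sequencing.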